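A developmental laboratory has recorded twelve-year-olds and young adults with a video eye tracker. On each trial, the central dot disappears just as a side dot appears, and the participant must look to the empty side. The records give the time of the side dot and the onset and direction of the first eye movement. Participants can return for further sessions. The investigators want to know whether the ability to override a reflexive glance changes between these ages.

Most people would first compare percent correct. To see what that number contains, define t as saccade onset minus cue onset, the time available for the cue to influence the movement.

When t is very short, the movement is a guess and accuracy is 0.5. Slightly later, the cue attracts gaze before the rule takes effect, so accuracy drops below chance. Later still, the rule prevails and accuracy levels off at one minus the lapse rate. Call this curve a(t), and let w(t) be the fraction of trials in each time bin. Then

overall accuracy = Σ w(t) × a(t).

A change in the dip, the plateau or the timing weights can produce the same change in the sum. We must therefore estimate a(t) itself, which dictates the procedure.

1. The curve is unknown wherever w(t) is zero, so create early responses. After about 1,000 ms of fixation, remove the dot as the go signal. Flash the cue for 100 ms after a random 0–350 ms gap, and require movement within 450 ms of the go signal.
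2. Tune the timing to cover 0–300 ms, especially 70–170 ms. Gather several thousand trials per practiced participant, keeping guesses to anchor the baseline.
3. Label saccades within 45° of the goal correct and within 45° of the cue wrong, reporting others separately. Pool gaps and compute each person's correct / (correct + wrong) in sliding 20–40 ms bins.
4. Because a(t) falls and then rises, fit the maximum of a sigmoid descending from 0.5 and an ascending sigmoid.
5. Take the rising 75% crossing as the primary score. Average max(0, 0.5 − a(t)) over a fixed early window for capture, and use only each group's plateau for lapses.
6. Bootstrap trials, check agreement across participants, and vary the angular windows.

The derivation does not fix the timing, and evidence across labs is mixed. Capture peaks near 100 ms under urgency, but reflex-like errors often arrive at 160–250 ms without it. Check where the children's curve flattens, extending the deadline if it is still climbing at 300 ms.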